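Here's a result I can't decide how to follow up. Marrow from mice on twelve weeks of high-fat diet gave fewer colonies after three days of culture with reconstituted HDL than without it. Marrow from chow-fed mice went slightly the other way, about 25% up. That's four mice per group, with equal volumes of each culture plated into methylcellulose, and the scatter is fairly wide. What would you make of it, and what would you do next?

I'd treat it as a plausible lead and repeat it before chasing mechanism. HDL-mediated cholesterol efflux is known to restrain cholesterol-driven progenitor proliferation, which fits the high-fat result. With four mice and wide scatter, the 25% rise in chow could easily be no change. Keep it in play, though, because cargo-free apoA-I/phospholipid disks can expand normal sorted LSKs in serum plus SCF. Whether that extends to whole marrow and colony output is uncertain.

First, calculate the log ratio of treated to untreated colonies for each mouse and compare those between diets. That tests whether diet changes the response, and shows whether one animal is driving it.

If the drop holds, I'd consider these explanations, in order:

- The disks may be slowing progenitor expansion. Equal volumes measure total colony output, so fewer colonies could simply reflect fewer cells. Expect lower counts and EdU uptake with normal viability.
- Progenitors may be differentiating. Expect similar cell counts but fewer colonies per cell, with more CD11b and Gr-1.
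- The prep may be toxic to already stressed cells, through excess efflux or residual cholate. Look for annexin V staining at 24 hours, and try a lower dose or a freshly dialysed batch.

For the repeat, I'd use about eight mice per diet, adjusting for the scatter in your ratios, and process both diets together. Split each marrow between matched buffer and one endotoxin-tested rHDL batch at roughly 25, 50 and 100 µg/ml protein. Plate at day zero too, so you can distinguish lost progenitors from reduced expansion. On day three, count viable cells and absolute LSKs, wash, and plate equal culture fractions in triplicate, aiming for 30 to 80 colonies per dish. Score blind, and report colonies both per culture and per cell.

If it repeats, use sorted LSKs from both diets to see whether the effect is direct, since high-fat marrow starts with a different cell mix. Count them on day six too, when any chow expansion should be clearer. Then test efflux by cholesterol add-back or with Abca1/Abcg1-deficient cells. Pool the diets to estimate the rHDL effect only if they respond alike, since opposite effects would cancel. While the mice are ageing on diet, use spare chow marrow to settle a nontoxic dose range, without expecting it to show suppression.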